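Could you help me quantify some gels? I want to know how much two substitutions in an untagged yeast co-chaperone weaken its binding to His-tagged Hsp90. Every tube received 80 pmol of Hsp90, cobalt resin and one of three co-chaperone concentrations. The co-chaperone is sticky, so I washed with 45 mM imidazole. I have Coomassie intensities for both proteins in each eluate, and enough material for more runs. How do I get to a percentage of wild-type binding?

Compare the co-chaperone recovered from your fixed 80 pmol input, without dividing by the eluted Hsp90 band. Imidazole washes can strip bait, and a bound partner may help it stay. If wild type kept twice as much Hsp90 on the resin as a mutant did, division would double that mutant's score. Nobody knows how common this is, so test your pair.

1. Run independent repeats with identical resin volumes, washes and loaded fractions. Add Hsp90 alone, and each co-chaperone alone at all three concentrations.
2. Convert bands to pmol against standards of each protein on the same gel.
3. Subtract the co-chaperone recovered without Hsp90 from that recovered with it.
4. At each concentration, report 100 × corrected mutant / corrected wild type.
5. Plot recovered Hsp90 separately. Use it as a denominator only if it matches Hsp90 alone within random scatter.

Calculate both versions to see whether the choice matters. Your percentages reflect retention as well as binding, so call them semiquantitative, and confirm the defects by capturing biotinylated co-chaperone instead.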